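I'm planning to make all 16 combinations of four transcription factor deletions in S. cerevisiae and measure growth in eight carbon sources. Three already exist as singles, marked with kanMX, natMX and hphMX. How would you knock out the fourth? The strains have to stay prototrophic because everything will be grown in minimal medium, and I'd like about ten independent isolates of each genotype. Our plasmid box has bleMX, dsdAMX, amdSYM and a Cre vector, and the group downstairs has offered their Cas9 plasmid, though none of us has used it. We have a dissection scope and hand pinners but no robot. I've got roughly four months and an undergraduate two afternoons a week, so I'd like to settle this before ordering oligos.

I'd use bleMX. With four different markers, you can get all 16 genotypes from one quadruple heterozygote and score them by pinning. It also selects on YPD like your other three and adds no metabolic enzyme to a study of metabolism.

Amplify the cassette with 45 to 50 bases of flanking homology and transform your prototrophic wild type, since in a marked strain it can simply replace an existing MX cassette. Allow about four hours of recovery in YPD, then plate on roughly 10 µg/mL phleomycin, having first checked that this kills the parent. Confirm both junctions and loss of the ORF by PCR. Phleomycin damages DNA, so when scoring progeny, always freeze from the drug-free master.

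Check that the existing singles are prototrophic and the four genes aren't closely linked. Then cross A with B and C with D, and mate the resulting doubles. Each genotype makes up one sixteenth of the spores, so about 70 tetrads should give ten of nearly every class, or about 130 if you want a single mating type. Your undergraduate can pin and score while you dissect, using 2:2 segregation to catch mistakes. Allow three weeks for the knockout and six to eight for crosses and verification, leaving over a month for growth assays.

Take your wild-type controls from the same cross, record mating types, and test everything on minimal medium and glycerol. Remember that petites will fail on respiratory carbon sources, although a deletion could do that too, in which case its whole class will fail.

If phleomycin selection proves messy, use amdSYM, with 0.6 g/L acetamide as the sole nitrogen source, or dsdAMX. Both need light inocula. D-serine plates can misclassify progeny even when the controls look right, so with dsdAMX, plan to PCR that locus in every isolate you keep. Cas9 is better if you need marker-free strains, but an unmarked deletion means genotyping hundreds of spores by PCR, and Cre only helps if your cassettes have loxP sites. Order the verification primers for all four loci with the knockout oligos.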